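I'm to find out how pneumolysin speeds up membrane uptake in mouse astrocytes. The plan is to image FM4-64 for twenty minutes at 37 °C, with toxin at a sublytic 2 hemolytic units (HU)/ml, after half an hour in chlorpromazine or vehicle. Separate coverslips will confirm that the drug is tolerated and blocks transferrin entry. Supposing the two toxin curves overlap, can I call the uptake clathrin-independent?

Each of my treatments is vouched for alone, yet the conclusion rests on cells that get both. Whenever two agents stress the same structure, a cell that copes with either may fail under the pair. The comparison then changes two things at once, the pathway and the health of the cells, and one can hide the other.

Here the shared structure is the plasma membrane, which pneumolysin perforates and chlorpromazine inserts into. In glia, the drug can inhibit uptake at around 1 HU/ml, but with more toxin it increases cytotoxicity and stops inhibiting. Why is unproven. Dye might leak in, or repair might draw extra membrane inside. Either would fill the gap between my curves, and I'd dismiss a route that the cells really use.

So overlap would only show that the drug didn't reduce uptake at this dose. To say more, I need to measure damage under the combined treatment. I'll run vehicle, drug, toxin and both at 0.5, 1 and 2 HU/ml, counting propidium iodide-positive cells over total cells during those twenty minutes. Independence would also need unrelated, validated ways of blocking clathrin, such as heavy-chain knockdown, to leave uptake unchanged in intact cells. For every drug, I'll interpret only doses where toxin still stimulates uptake, permeabilization stays below about 5%, and the drug adds no damage.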